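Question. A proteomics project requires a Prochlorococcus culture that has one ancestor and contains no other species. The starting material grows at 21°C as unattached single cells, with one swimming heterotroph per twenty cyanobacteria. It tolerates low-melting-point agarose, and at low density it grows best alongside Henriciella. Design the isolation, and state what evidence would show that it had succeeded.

Model answer. One might fear that contaminants are stuck to the cyanobacteria, but these cells are unattached and can be parted by dilution.

What complicates the design is that the target benefits from the very kind of organism that must be excluded. A medium open enough to carry helpful substances between cells may also carry the cells themselves, so that an initial separation is gradually undone.

In a pour plate, the heterotrophs would probably swim to the Prochlorococcus colonies, and foreign proteins would end up in a supposedly pure sample. In separate liquid wells, few lone cells would grow without their helpers.

The solution is to keep live Henriciella below a membrane and place the Prochlorococcus in dried spots above it. Make 0.3% seawater agarose with Pro99 nutrients, 1 mM fresh sulfite and 6 mM bicarbonate. Add 100,000 helpers per mL at 35°C and pour 15–20 mL per dish. Immediately before spotting, lay on a 0.2 µm polyethersulfone filter. Dispense 10 µL drops at 500, 250 and 125 cells/mL, and dry them completely under laminar flow, since lingering moisture lets contaminants move and multiply. Incubate sealed and upright for four to six weeks, avoiding heat from below, which causes condensation.

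Single ancestry is supported if the weakest dilution gives about 1.25 colonies per spot, with roughly 29% of spots blank. For purity, pick many of those colonies into 200 µL of medium and test 20 µL in 180 µL of marine broth. Reject any that cloud it within three days, and examine the rest for SYBR-stained cells without chlorophyll, both then and after scale-up.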